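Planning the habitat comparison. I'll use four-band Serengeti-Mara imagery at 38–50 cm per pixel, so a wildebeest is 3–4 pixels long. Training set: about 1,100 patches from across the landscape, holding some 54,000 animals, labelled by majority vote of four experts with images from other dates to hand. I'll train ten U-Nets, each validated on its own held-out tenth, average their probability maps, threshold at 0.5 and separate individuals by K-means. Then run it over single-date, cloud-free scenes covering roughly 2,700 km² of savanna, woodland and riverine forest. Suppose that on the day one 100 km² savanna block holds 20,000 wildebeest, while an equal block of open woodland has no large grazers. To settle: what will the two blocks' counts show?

The straightforward expectation is a count in the region of 20,000 for the savanna block and very few for the woodland.

What could undo that is scenery. At 3–4 pixels long, a wildebeest can resemble a small bush, termite mound or shadow, and woodland has plenty of those. The detector sees only one date, so it cannot check whether an object has moved. To erase the contrast, though, it would need to accept about 200 false animals per km² across the whole block. Even a tenth of the savanna count would need 20 per km².

The training works directly against that. Patches come from across the landscape, and the experts can use other dates to recognise fixed objects, so bushes and mounds enter training as abundant examples of background. The networks can learn from surrounding texture, herd arrangement and the near-infrared band, which helps separate green vegetation from animals. Averaging ten models also suppresses detections made by only a few, although shared mistakes survive. Wholesale confusion would show up as poor precision on the held-out patches.

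The straightforward expectation holds. The savanna count should be roughly 20,000, shifted somewhat by missed animals and imperfect splitting of tight groups. The woodland should return a small scatter of false detections, probably not exactly zero, but far below the savanna total. The counts will clearly show which block holds the herd.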